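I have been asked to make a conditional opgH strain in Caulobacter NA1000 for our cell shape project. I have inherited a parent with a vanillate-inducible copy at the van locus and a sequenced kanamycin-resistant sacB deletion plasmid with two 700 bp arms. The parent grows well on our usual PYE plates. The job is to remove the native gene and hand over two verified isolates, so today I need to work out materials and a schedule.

The choice that matters most is the medium, and I will use M2G with vanillate throughout. It is tempting to use our PYE plates and count on the induced copy, but this construction can fail in PYE even though the finished strain grows normally there with inducer. Equal arms predict about half deletions, yet I could recover almost none.

PYE has low osmolarity, which is when periplasmic glucans protect the envelope. That explanation is unproven and the evidence is qualitative, although I could check the medium effect with a parallel PYE attempt.

My plan, all at 30°C, is as follows.

1. I will autoclave agar in water for 1.5% final, cool it, and add 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA, 0.3% glucose and 0.5 mM vanillate. The broth is the same without agar.
2. I will introduce the plasmid, let the cells recover, select integrants with kanamycin, grow them out without it, counterselect on sucrose and patch for kanamycin sensitivity. Every stage gets M2G and vanillate, because the vulnerable one is unknown.
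3. I will budget three to five days per plating and pick according to colony size.
4. I will test about 24 sucrose-resistant, kanamycin-sensitive colonies with primers outside both arms. The chance of missing a deletion of frequency f in n independent colonies is (1−f)^n. No hits would put f below about 12%, and I would then recheck the medium and complementation before picking more.
5. I will confirm two isolates by spot dilution and microscopy. Induced cells should look normal, while washed, uninduced cells should bulge near the stalked pole after about five hours in PYE, or later in M2G.

My handover note will say that either medium suits routine growth, that both require vanillate, and that any further construct must go in using M2G.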